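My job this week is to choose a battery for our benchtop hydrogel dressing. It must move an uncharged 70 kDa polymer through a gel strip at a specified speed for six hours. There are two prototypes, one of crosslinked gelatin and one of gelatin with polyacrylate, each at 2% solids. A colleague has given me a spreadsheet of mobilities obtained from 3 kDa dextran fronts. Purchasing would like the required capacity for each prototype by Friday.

Capacity scales inversely with the payload's mobility, which this spreadsheet doesn't contain. A bulky molecule can be about twofold slower than a small one in dilute gelatin, while polyacrylate can flip the trend and make it half again faster. I could buy half the capacity one prototype needs and oversize the other. No shared correction would fix both. The evidence is thin and conflicting, so I'll measure before ordering.

I need neutral dextrans of 3, 10 and 70 kDa in three or more strips per material, soaked in the dressing's working fluid. Measured resistance R, current I and strip length L give E = IR/L. Equal spells with and without current give μ = (v_on − v_off)/E. Plotting each material separately will show whether the trends diverge, and I'll check the dextran's charge if mobility rises with size.

Using each gel's 70 kDa value, target speed v requires I = vL/(μR). Minimum capacity is that current times six hours. I'll log resistance through one full run too, in case polyacrylate leaches out.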